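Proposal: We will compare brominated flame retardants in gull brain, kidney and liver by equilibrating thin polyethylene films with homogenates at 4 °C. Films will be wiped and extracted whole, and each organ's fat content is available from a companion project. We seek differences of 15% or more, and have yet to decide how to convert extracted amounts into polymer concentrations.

Review: Whole-film extraction pools everything that the film has picked up. Such totals exaggerate the component of interest, and the excess need not be alike in different matrices. Drug metabolism assays offer a warning: some drug vanishes without being metabolised, in amounts that vary inexplicably between enzyme preparations, so each needs its own control.

Here I suspect that absorbed lipid will carry extra flame retardant into the extract. Whichever organ gives up most lipid would look too contaminated, and a clean-film blank would not reveal it.

Please do not build a correction from the companion data. With silicone in marine mammal tissues, uptake is organ-specific yet unrelated to fat content, at about 0.3% for brain and 0.6% for the leaner kidney. That evidence is limited and may not transfer to polyethylene or birds, so test for twofold or larger differences yourselves. Weigh each cleaned film on a microbalance, and reweigh after exposure, wiping, a brief water rinse and drying. Use blanks and replicates to establish weighing noise. Then calculate C = A/[m(1 + Kf)] from the blank-corrected amount A, initial mass m, a lipid/polyethylene partition coefficient K, and that film's own fractional gain f.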